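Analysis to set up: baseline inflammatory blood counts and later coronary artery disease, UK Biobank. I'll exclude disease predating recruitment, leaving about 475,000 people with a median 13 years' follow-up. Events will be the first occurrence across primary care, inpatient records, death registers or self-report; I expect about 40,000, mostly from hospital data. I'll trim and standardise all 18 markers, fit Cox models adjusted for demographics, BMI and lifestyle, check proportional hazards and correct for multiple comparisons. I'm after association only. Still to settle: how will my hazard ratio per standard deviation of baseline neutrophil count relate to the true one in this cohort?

A first-occurrence outcome takes the earliest record from any source, so self-report alters case status only when no other source records the disease. Could mistaken reports distort the estimate? They would need to make up a substantial share of events or be strongly tied to neutrophil count.

Neither is likely here. Most events come from hospital data, and self-report after baseline depends on repeat assessments completed by only a minority. Even if 2% of cases were false and unrelated to neutrophils, an illustrative hazard ratio of 1.15 would fall only to roughly 1.147.

With about 40,000 events, the standard error of the log hazard ratio will be roughly 0.005, giving a 95% interval of about 1% either side. My estimate should therefore closely match the true adjusted association with baseline neutrophil count over the trimmed range in this cohort, with at most a slight pull towards 1. I'll keep all four sources and report the hazard ratio per standard deviation as planned.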